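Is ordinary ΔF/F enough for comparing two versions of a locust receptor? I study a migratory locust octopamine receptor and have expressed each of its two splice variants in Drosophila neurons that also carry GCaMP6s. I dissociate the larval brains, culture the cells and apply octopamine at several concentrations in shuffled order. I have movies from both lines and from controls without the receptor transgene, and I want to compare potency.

Yes, ordinary ΔF/F is suitable. Locust calcium imaging needs special care when cultured locust neurons are loaded with AM ester dyes, because those cells can sequester and pump out the indicator. Only your receptor comes from a locust. The cells are fly neurons making their own protein sensor, so there is no loaded dye to lose and no reason to change indicators.

Correct any movement, outline the cell bodies and subtract background from each image. Use the average signal before stimulation as F₀, and compute (F − F₀)/F₀. For each application, take the rise from the preceding baseline to the peak within a fixed window.

Plot the control line first, since fly neurons have their own octopamine receptors, and account for any response it shows. Then fit a Hill curve for each independent culture and compare log EC50 between variants, with cultures as your replicates. Make sure the concentrations span the foot and top of each curve. Because GCaMP responds nonlinearly to calcium, report these as apparent potencies in this assay.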